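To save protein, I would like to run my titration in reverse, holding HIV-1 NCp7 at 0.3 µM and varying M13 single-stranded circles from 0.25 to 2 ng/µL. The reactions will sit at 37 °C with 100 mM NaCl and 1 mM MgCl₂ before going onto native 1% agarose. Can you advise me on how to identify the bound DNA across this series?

Take the band running ahead of a matched protein-free control as your complex. NCp7 shrinks each circle's coil and speeds it up, so searching only for slower bands misses it.

Your 1 ng/µL reaction gives about one protein per 10 nucleotides, close to the full shift. Expect less acceleration with more DNA. With much less DNA, protein is in excess and favours aggregation, so tally trailing smears and well signal separately. To clear smearing, return to the one-per-10 ratio and dilute both partners together, maintaining the sodium and magnesium.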